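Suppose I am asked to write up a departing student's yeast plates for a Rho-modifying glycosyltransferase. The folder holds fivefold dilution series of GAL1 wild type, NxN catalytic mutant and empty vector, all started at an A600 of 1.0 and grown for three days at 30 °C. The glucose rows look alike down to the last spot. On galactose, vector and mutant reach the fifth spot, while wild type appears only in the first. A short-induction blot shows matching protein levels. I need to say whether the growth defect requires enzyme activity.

Plates like these come from spotting the same suspensions on two sugars. Glucose represses GAL1 and galactose induces it, so one normally expects even growth on the first and any effect of the protein on the second. With some Rho-modifying glycosyltransferases, wild type inhibits growth even on glucose, and galactose stops the catalytic mutant too. In those cases the glucose plate holds the answer. In this folder, the wild-type glucose row is as strong as the vector row all the way down, so the ordinary reading applies.

First, I'll describe the loading. The suspensions were matched by optical density and diluted in the same steps. Their even growth on glucose agrees with that, and I can present that plate as the loading control.

Second, I'll take the vector row on galactose as my reference. It reaches the fifth spot, which shows that the strain grows on this medium under these conditions.

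Third, I'll score each construct against it by the last dilution with visible growth. The mutant ends where the vector does, and wild type ends four spots earlier. Four fivefold steps make a difference of several hundredfold in the inoculum needed for visible growth. Since spots give a coarse measure, I'll simply report the number of steps.

Fourth, I'll cite the blot already in the folder. A mutant could grow better just by being less abundant, but the levels match, so that does not explain these rows.

Fifth, I'll assemble the figure with galactose as the result, glucose beside it and the blot underneath. The legend will give the starting density, dilution factor, temperature and incubation time.

I can finish the write-up from what I have. It will state that the induced enzyme inhibits yeast growth and that this inhibition depends on catalysis.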